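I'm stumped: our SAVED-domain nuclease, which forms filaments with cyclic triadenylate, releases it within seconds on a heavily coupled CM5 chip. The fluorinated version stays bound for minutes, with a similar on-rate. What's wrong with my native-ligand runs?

Your protein is probably cleaving the native cA3. Some SAVED domains are ring nucleases once stacked, which dense coupling can allow. The fit mistakes product release for dissociation, so binding looks weaker, while the analogue, assuming it is fully 2′-fluoro, lacks the attacking hydroxyl and stays bound.

To check, incubate each ligand with a few micromolar protein in running buffer, alongside protein-free controls, and look for linear products by LC-MS at 1, 10 and 60 minutes. Also run both over about six surfaces, coupled from twofold protein dilutions (1 µM to 30 nM). If cleavage needs neighbouring subunits, the native KD should fall as density falls, while the analogue's stays constant.

If cA3 is cut, take that low-density plateau as your KD and check that the analogue agrees. If signal runs out first, or density makes no difference, report an upper bound and use the analogue as a surrogate. Use it for mutants too, since they may still cleave. If cA3 survives, fluorination probably stabilises binding through altered sugar pucker, and both off-rates may be real.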